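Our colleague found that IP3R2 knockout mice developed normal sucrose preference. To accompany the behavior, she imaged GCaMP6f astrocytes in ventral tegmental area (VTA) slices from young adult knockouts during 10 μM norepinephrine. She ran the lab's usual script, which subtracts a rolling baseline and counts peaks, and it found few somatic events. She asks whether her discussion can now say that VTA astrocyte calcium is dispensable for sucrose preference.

No wild-type slices were imaged. Their somata can almost all respond to this dose, but that varies inexplicably between labs, so she must first demonstrate it locally.

Her rolling baseline could also erase a sustained rise. Most knockout VTA somata may retain one, at roughly a third of the height of wild-type oscillations, although the evidence is thin. She should compute (F − F0)/F0 with F0 fixed before drug arrival, then compare height, area and shape between genotypes. Until silence is established, normal preference cannot show that this calcium is dispensable.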